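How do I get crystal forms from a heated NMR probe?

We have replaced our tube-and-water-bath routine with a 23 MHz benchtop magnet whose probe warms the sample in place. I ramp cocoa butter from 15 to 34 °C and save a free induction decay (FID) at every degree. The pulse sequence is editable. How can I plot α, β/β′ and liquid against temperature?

Best answer: Append a CPMG train to 100 µs of FID. Fitting one function per phase can invent α, even making it dominant during melting, probably because its Gaussian absorbs unfitted β/β′ signal.

Use non-negative least squares on these grids:

- α takes exp[−½(t/T)²], with T confined to 11–13 µs.
- β/β′ takes exp[−½(Bt)²]·sin(At)/(At), with A = 0.145–0.190 rad/µs, plus 17–45 µs exponentials.
- Semisolid and liquid take exponentials spanning 0.05–2 and 2–1200 ms, respectively.

Fix B using tempered butter on your magnet, expecting 0.060–0.067 µs⁻¹. Divide class sums by the total. These fractions are semi-quantitative, so check some by diffraction.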